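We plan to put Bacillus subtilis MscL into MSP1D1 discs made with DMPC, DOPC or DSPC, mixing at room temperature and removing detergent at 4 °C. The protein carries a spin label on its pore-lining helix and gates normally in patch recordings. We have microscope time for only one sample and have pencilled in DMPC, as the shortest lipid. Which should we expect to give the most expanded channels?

Most people would first ask whether the label disturbs gating, but your recordings cover that. I would look instead at the assumption that a lipid brings its usual dimensions with it into a very small compartment. When a rim sets the area, chains can spread or interleave to fill it, and the order of thicknesses familiar from large membranes may no longer predict what the protein feels.

With the scaffold as that rim, choosing by chain length could spend your only session on the resting state. For E. coli MscL, DMPC and DOPC discs both give closed channels, and it is DSPC, assembled far below its 55 °C transition, that gives expansion. Tension from a shortage of lipid is one possible cause. My guess for your protein is therefore DSPC, but evidence from a single channel makes it only a guess.

Let your label decide before you image. Keep the planned temperatures, start near 1:1:80 protein to scaffold to lipid, and record DEER on all three preparations. Normalise each distance distribution and compare it with one simulated from a closed model. Expansion should lower the overlap and raise the earth mover's distance relative to DOPC. Give the session to whichever lipid does both reproducibly.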